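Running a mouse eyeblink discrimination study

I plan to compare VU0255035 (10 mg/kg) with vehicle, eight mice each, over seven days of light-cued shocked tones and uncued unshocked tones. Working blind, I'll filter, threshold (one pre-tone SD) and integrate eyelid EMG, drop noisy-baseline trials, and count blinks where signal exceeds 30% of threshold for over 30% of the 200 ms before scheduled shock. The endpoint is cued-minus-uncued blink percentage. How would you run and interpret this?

The endpoint is a within-mouse difference, so the first question is whether binary scoring could manufacture it. The same rule applies to both trial types, and the window closes before the shock, excluding shock artefact and reflex blinks. An arbitrary cutoff can shift both percentages or compress their difference, but cannot systematically separate trials with equivalent EMG. To fake a drug effect, it would have to push one group near floor or ceiling, or drug-weakened blinks would have to cluster just below criterion. Neither is particularly likely, and both would show in the separate response rates and integrated amplitudes.

A second concern is that the light could raise pre-tone activity, increasing thresholds or exclusions on cued trials. This would need to be sustained and unequal between groups to explain a drug effect. Comparing baselines and exclusions by group and trial type is sufficient to detect it.

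The plan is reasonable to run. Randomise mice, dose at a fixed interval before each session, interleave trial types and use the same window on unshocked trials. Fix the scoring beforehand, specifying that the threshold sits one SD above the baseline mean and that the 30% criterion applies to signal remaining after threshold subtraction, for more than 60 ms. Analyse each mouse's daily difference by group and day, showing both component rates. A growing positive difference in controls indicates discrimination. A smaller difference under VU0255035 with preserved blinking supports an M1 contribution to discrimination, whereas low responding on both trial types suggests a broader conditioning or performance deficit.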